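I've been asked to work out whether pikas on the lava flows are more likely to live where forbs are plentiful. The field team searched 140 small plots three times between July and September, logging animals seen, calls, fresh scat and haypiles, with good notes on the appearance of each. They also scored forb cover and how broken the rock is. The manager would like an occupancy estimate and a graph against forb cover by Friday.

A quick fit to "any sign found" would probably put pikas in too many plots and could flatten the forb curve. Old pellets mistaken for fresh ones, or calls from over the boundary, would make empty plots count as occupied. A few percent of error per sign can approach one false record in ten visits. Merely splitting the signs would change little, and dropping scat would discard what is often the most detectable sign.

So I need separate error rates for the signs, and some certain observations to anchor them.

First, I'll build a zero-or-one record for each sign, plot and visit. Old material and calls not clearly inside get zero.

Second, and this deserves most of my time, I'll grade each detection by fixed rules. A confident sighting is unambiguous. So is fresh mucus-bound scat, which the notes may call stuck, stacked, perched or clustered, and so is fresh scat accompanied by a fresh haypile that visit. All other fresh scat, haypiles alone and calls are ambiguous.

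Third, each plot gets z ~ Bernoulli(ψ), with logit(ψ) depending on forbs, and each sign gets y_s ~ Bernoulli(z·p_s + (1−z)·f_s). Here p is true detection and f is false detection. Unambiguous records have f = 0, which pins z at 1 and lets the model distinguish the rates.

Fourth, each sign gets its own logistic regressions for p and f. I can afford few covariates, perhaps date for calls and forb cover for haypiles.

Fifth, I'll fit by MCMC, run posterior predictive checks sign by sign, and report overall true and false detection as 1−∏(1−p_s) and 1−∏(1−f_s).

Finally, I'll compare occupancy and the forb slope across refits with f = 0, pooled signs and stricter confirmation, particularly dropping the judgment-based scat-plus-haypile rule.

I'm assuming independent signs given occupancy and error-free confirmations. If confirmations are few, I'll simplify and try other priors. Without known occupancy, these comparisons show sensitivity and cannot prove accuracy.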